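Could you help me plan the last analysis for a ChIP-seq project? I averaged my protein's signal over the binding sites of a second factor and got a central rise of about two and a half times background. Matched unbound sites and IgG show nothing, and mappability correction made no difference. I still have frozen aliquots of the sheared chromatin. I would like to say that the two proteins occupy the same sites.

Most people would accept a peak over flat controls, but that comparison assumes all sites supply DNA equally. Another factor's sites can yield a two- to threefold excess before immunoprecipitation. Unbound sites may lack that chromatin, IgG may be too sparse to show it, and mappability is a separate issue. Here is what I would do.

1. Make input libraries from your aliquots, matching the ChIP's depth and processing.
2. Plot ChIP and input around both sets of sites.
3. In each bin, divide ChIP reads per input read at bound sites by the same quantity at unbound sites. Run Fisher's exact test on the four raw counts, shuffling site labels to calibrate the cutoff.
4. If the ratio stays around one, state that you detect nothing beyond input.
5. If it rises, look for a trough in input that could account for it.
6. Before claiming shared occupancy, show that the signal disappears in knockout or untagged cells with the same antibody, or obtain independent evidence. Active promoters and strongly expressed genes can exceed input even when your protein is absent.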